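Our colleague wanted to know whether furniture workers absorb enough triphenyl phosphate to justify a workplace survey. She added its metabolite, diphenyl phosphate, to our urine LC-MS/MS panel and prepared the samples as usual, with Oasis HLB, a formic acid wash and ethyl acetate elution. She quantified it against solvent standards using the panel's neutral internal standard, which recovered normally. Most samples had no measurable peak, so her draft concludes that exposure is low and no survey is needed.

Diphenyl phosphate is a strong acid, and she eluted it from HLB with ethyl acetate after an acidic wash. That combination can lose most of this metabolite while a neutral internal standard looks perfect. Her nondetects cannot yet support a decision about the survey.

She should run pooled urine on HLB and a different chemistry, such as Bond Elut Plexa. Each needs blanks and triplicates spiked before and after extraction, using labeled diphenyl phosphate if the pool has a background. Percent recovery is 100 times the before area divided by the after area. The entire panel belongs in this test, because polar neutrals may suffer on Plexa and the evidence for either ranking is slim.

Analyzing the load effluent, wash and a further elution with ammoniated methanol will show whether the metabolite escaped early or stayed bound. She should then fix the sorbent or eluent, check suppression and low-level precision in dilute and concentrated urines, and re-extract the workers' samples with a matching labeled standard. Only then can she judge exposure.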